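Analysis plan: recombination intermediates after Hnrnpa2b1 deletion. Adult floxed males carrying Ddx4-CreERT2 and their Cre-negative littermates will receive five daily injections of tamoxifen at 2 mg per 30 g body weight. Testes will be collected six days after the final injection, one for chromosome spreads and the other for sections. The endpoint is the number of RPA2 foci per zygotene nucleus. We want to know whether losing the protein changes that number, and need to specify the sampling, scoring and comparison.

The endpoint is scored in zygotene, and zygotene cells in this line still lack hnRNPA2B1 on day 6. Harvest timing becomes a problem when the target is pachytene. Deficient spermatocytes die by apoptosis, chiefly in late pachytene, so that by day 6 that stage has nearly vanished and most remaining pachytene cells contain the protein. A pachytene endpoint would call for day 2, when most spermatocytes are depleted and late pachytene numbers are close to normal. Our cells precede the main loss and are available to show a recombination defect on the scheduled day.

The work will proceed as follows.

1. Both genotypes will be dosed together and collected on day 6, counting the final injection as day 0. Littermate samples will be processed side by side.

2. Sections from each mouse will be stained for hnRNPA2B1 and SYCP3, with peanut agglutinin for tubule staging. We will record the fraction of zygotene cells lacking the protein. A whole-testis blot will not serve for this, since it reflects cell loss as well as depletion.

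3. Spreads will be stained for RPA2, SYCP3 and SYCP1. Nuclei with partially synapsed axes will be classed as zygotene before the RPA2 channel is viewed. Broken or overlapping nuclei will be excluded.

4. Images will be acquired at fixed settings. A scorer blind to genotype will count axis-associated foci with one threshold per staining batch.

5. The extent of synapsis will be recorded for each nucleus, so that a shift between early and late zygotene can be distinguished from a change in foci at matched progression.

6. Counts will be averaged within each mouse. We will report the difference between genotypes and its confidence interval, with the mouse as the unit of replication.

Collection will go ahead on day 6, with zygotene RPA2 counts as the primary comparison.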